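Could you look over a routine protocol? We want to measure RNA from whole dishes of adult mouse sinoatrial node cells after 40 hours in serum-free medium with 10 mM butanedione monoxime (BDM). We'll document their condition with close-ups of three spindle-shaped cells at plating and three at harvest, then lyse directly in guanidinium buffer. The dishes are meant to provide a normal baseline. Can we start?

RNA degradation at harvest would be most people's concern, but direct lysis in guanidinium takes care of that.

My hesitation is that your evidence of stability comes from a sample that's free to wander. When observations gravitate toward an atypical corner, the overall trend can vanish. Ocean sites sampled from commercial ships can show no warming within a warming region, possibly because the routes shift toward colder water.

Your camera will likewise travel toward whichever cells are still spindles, while the buffer collects everything. You could label RNA from a largely rounded culture as normal, with pictures that seem to prove it.

Stopping contraction with BDM doesn't guarantee shape. By 40 hours, cells can be as short and round as those given no inhibitor, although a few still look freshly isolated. We don't know why. I'd use 20 µM (S)-nitro-blebbistatin, which can protect both length and spindle fraction. Plate on laminin with the drug and 10% serum, then change after four hours to serum-free medium with the drug.

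Outcomes elsewhere have varied, so before collecting RNA, run three isolations split among this drug, BDM and neither. Replace the close-ups with random wide fields at both times, and compare midline lengths, cells per field and the spindles' share of all cells.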